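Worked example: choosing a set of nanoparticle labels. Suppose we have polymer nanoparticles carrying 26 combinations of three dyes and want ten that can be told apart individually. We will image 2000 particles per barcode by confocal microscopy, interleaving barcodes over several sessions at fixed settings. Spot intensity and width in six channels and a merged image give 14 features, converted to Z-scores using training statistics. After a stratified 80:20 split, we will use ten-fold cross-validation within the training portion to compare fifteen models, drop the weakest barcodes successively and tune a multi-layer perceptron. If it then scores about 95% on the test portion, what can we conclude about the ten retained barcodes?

Each barcode contributes 1600 training particles and 400 test particles, so the final ten provide 16,000 for fitting and 4000 for testing. Could a flexible network, chosen from so many alternatives, simply have learned chance patterns? That could flatter its training score, and repeated selection could make the cross-validation score somewhat optimistic. However, scaling, model choice, barcode removal and tuning all used only the training portion. Chance patterns there would not carry over to untouched particles, for which guessing gives about 10%. Interleaving the barcodes also prevents the imaging session from standing in for the label.

A score of 95% means about 3800 correct calls out of 4000, with a 95% confidence interval of roughly ±0.7 percentage points. This is an average across the set, and the confusion matrix will show which pairs account for the remaining 200 or so errors.

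We can conclude that the ten retained barcodes have real optical differences, and that individual particles can be identified correctly about nineteen times in twenty under these imaging conditions.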